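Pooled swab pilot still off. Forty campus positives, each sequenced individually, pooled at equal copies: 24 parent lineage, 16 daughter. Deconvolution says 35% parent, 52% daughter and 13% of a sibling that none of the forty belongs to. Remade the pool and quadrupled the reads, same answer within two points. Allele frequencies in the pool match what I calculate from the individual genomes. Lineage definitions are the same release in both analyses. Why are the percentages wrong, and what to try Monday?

Your pool is fine, and the likeliest fault is a mismatch between the barcodes and your campus genomes. Individual calls tolerate extra or missing mutations, but deconvolution with one barcode per lineage treats them as evidence of other lineages. Some of your parents probably carry markers of the sibling or daughter: 13% is about five genomes. More reads won't fix that bias, and bootstraps won't show it.

On Monday, list the sites distinguishing the three barcodes and check them across all forty genomes. Deconvolve each sample alone to see which ones split.

Then rerun the pool's reads through WEPP, which fits individual haplotypes from the full mutation-annotated tree before summing by lineage. Use a tree covering your sampling dates and look for about 60:40:0. Alternatively, add the splitting haplotypes as custom barcodes labelled with their true lineages, or mask the misleading sites, provided other distinguishing ones remain.

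If every sample comes out clean alone, suspect the fit, and rerun your calculated frequencies with uniform depths to test depth weighting. Failing that, report the three as one family.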